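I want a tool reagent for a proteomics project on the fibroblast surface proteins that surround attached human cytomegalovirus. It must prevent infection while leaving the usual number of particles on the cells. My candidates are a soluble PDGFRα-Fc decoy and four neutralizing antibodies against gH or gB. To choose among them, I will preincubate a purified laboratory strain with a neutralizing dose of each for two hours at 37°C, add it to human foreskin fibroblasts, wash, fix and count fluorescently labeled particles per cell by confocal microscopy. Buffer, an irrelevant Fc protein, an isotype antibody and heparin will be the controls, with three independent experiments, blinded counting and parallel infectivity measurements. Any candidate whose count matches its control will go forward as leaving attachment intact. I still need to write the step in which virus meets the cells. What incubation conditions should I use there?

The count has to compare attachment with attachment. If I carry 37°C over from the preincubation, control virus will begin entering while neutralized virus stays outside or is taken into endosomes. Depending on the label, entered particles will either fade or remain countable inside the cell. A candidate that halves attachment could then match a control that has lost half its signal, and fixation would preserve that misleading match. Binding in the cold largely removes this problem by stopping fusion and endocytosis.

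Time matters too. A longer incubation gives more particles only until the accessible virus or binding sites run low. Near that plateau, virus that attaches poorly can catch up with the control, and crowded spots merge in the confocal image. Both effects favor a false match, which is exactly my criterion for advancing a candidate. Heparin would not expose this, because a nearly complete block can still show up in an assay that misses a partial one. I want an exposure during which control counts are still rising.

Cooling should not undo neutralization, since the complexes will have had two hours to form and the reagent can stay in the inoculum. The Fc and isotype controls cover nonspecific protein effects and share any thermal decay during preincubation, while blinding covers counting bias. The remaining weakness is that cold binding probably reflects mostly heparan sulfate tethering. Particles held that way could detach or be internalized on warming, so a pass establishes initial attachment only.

Is initial attachment enough to choose on? I want the proteins around a firmly bound virion, and a receptor decoy or an antibody against gH or gB could well disrupt the contacts that follow tethering. Such a reagent might look harmless in the cold while leaving far fewer particles on warm cells. That is another false match, and it could decide which candidate I pick, so the deciding count has to come from 37°C.

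I will put the mixtures on cells at 37°C for about 20 minutes, which should be short enough to stay below the plateau, using equal inputs that give well separated spots. I will then exchange the inoculum for warm medium with the same reagent and allow a fixed interval for weakly held particles to detach before washing and fixing. To keep entry from shrinking the control count, I will label the capsid and count every particle on or inside each cell in full confocal stacks. A candidate passes as leaving attachment intact only if that total matches its control.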